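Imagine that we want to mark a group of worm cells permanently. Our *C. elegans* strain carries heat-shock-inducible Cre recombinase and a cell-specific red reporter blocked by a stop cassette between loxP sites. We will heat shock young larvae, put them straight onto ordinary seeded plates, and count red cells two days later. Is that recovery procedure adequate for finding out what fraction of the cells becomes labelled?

Whenever you induce a protein, ask whether it needs anything from the food in order to work. For the light-driven silencer Arch, the answer is retinal. Raise worms on retinal, take it away within three hours of heat shock, and green light will not paralyse them. Keep supplying it and about nine in ten respond by twelve hours. With Arch, the choice of recovery plate can decide the entire result.

But look at what we are inducing today. Cre recognises loxP sites and recombines the DNA without any dietary supplement. Once the stop cassette has been removed, the change is permanent, and the fluorescent reporter needs nothing added to the food either. Moving these larvae to ordinary plates deprives the system of nothing.

We will include the usual unheated siblings, to see how much labelling occurs without induction, and image both groups with identical settings. So give the heat shock, transfer the larvae straight to ordinary seeded plates, and count your red cells in two days, just as planned.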